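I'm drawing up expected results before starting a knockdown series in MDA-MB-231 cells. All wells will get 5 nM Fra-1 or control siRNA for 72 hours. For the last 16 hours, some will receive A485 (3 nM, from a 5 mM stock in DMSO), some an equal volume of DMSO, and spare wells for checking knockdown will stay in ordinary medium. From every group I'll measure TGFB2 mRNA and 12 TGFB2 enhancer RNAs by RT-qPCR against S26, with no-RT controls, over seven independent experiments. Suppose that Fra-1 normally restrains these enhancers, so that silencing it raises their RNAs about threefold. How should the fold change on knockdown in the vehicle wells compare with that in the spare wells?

The only difference between the vehicle and spare wells is 16 hours with DMSO. DMSO can alter transcription and chromatin, so it is worth working out how much the cells will see.

Going from a 5 mM stock to 3 nM is a dilution of about 1.7 million-fold. If the intermediate dilutions are made in medium, the final DMSO concentration is about 0.00006%, or roughly 8 µM. That is more than a thousand times below the 0.1% routinely used as a vehicle, and substantial transcriptional effects are mainly a concern as concentrations approach 1%. Even making the intermediates in DMSO and finishing with a 1:1,000 dilution would only bring you to that routine level.

The fold change is also calculated between Fra-1 and control siRNA wells that received the same solvent, so any small common effect on the enhancer RNAs or S26 would cancel. To change the ratio, DMSO would have to act differently depending on whether Fra-1 was present, which is not a realistic prospect at this dose. Both sets of wells also have the same 72 hours of silencing.

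You should therefore expect the same fold change in both: about a threefold rise in the enhancer RNAs, or roughly 1.6 cycles earlier after normalising to S26, with only ordinary experimental scatter between vehicle and spare wells.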